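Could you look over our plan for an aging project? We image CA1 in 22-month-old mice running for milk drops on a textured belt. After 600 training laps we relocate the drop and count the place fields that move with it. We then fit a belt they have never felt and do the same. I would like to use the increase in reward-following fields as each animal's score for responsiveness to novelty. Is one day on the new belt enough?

No, because that score mixes novelty with environment order. CA1 can turn mostly goal-referenced in a second environment with the same task and remain so once it is familiar. Give each mouse 600 laps on belt two, then relocate the drop again. Retest belt-one-only controls on the same schedule. A fall toward the original baseline supports novelty, while a lasting excess over controls supports history. Evidence for persistence is limited to one tactile-belt setup, and labs differ for unknown reasons, so let this retest decide for your old mice.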